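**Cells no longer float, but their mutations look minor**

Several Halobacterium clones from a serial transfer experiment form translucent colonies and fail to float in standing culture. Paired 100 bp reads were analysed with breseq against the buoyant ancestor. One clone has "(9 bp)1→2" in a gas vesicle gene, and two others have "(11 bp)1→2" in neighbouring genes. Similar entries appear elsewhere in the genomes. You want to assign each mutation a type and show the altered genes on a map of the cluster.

Most people first translate the duplicated bases, calling the 9 bp change three extra amino acids and the 11 bp change a frameshift. That assumes the copies sit side by side. Halobacterium, however, carries active insertion sequences (IS), many of which end up between two copies of their target. breseq can report this duplication without naming any element, probably because reads from inside the element map to its copies elsewhere.

1. **Reclassify before interpreting.** Flag all short one-to-two calls, and treat those of about 8–11 bp as probable IS insertions. Include the 9 bp call, since its apparently intact frame may conceal a broken gene. Changes in homopolymers or existing repeats are more likely to be slippage.
2. **Open the alignments.** Display clipped bases and mates. With an insertion, reads from the two flanks enter opposite ends of an element. With a tandem duplication, single reads contain both copies and unique DNA on either side.
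3. **Measure the locus.** Amplify the gas vesicle sites, plus an example of every other duplication length, using unique flanking primers and enough extension time for several kilobases. Run the ancestor alongside. An element usually adds 0.5–2 kb and occasionally more than 3 kb, whereas a tandem copy hardly moves the band.
4. **Identify the insert.** Sanger-sequence both ends to obtain its identity, orientation and flanking repeats. Repeat length cannot name the element.
5. **Correct the map.** Add the element and one target length to the ancestral length. A 600 bp gene with a 1,200 bp element and a 9 bp target becomes 1,809 bp. Show it as interrupted, with the element between the repeats.
6. **Score each site once.** The duplication and its associated junctions are a single event.

Label each insertion confirmed or inferred. The length rule has been checked only narrowly, and real tandem duplications occur, so let your reads and gels decide.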